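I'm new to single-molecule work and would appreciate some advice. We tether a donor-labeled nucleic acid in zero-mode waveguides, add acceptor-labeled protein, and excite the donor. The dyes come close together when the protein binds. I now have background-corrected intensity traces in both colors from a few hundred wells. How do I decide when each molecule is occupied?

The usual first move is to threshold FRET efficiency, but protein adhering to the waveguide raises acceptor intensity even under donor excitation, creating false events. Adhering protein leaves the donor unchanged, so make donor loss a requirement.

Cut out donor blinks and bleaching. Then score every frame as A × (D − D0)², where A is acceptor intensity, D is donor intensity, and D0 is the median of that molecule's unbound donor plateau. Give each trace one threshold separating its near-zero baseline from events where the channels step oppositely. Frames above it are bound.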